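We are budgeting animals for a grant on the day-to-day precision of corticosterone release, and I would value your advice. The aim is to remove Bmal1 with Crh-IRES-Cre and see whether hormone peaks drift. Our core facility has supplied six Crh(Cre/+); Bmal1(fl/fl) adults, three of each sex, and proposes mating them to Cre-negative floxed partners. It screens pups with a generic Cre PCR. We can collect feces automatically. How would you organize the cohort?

Mate those six animals to each other, so that you obtain Crh(Cre/Cre); Bmal1(fl/fl) knockouts. The facility's scheme yields at most one Cre copy, which can spare BMAL1 in paraventricular CRH neurons and leave peaks precisely timed. You could then dismiss a clock that you never removed.

Budget for one knockout per four pups, or one male knockout per eight. Replace the generic PCR with an assay that distinguishes wild-type from knock-in Crh. Keep littermates as controls, and also fund a Crh(Cre/Cre); Bmal1(+/+) group to expose side effects of the doubled insertion. If that group is abnormal, choose another deletion strategy.

This advice rests on little evidence, from males, and other groups' experience is mixed. Make your first milestone a CRH and BMAL1 co-stain comparing one and two copies, with intraventricular colchicine given 24 hours before perfusion.

Once loss is confirmed, allow a week of cage habituation and a day of darkness, then collect four-hour samples for three more days in darkness. Find each animal's daily peak and assess clustering with a Rayleigh test, since group means conceal drifting peaks.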